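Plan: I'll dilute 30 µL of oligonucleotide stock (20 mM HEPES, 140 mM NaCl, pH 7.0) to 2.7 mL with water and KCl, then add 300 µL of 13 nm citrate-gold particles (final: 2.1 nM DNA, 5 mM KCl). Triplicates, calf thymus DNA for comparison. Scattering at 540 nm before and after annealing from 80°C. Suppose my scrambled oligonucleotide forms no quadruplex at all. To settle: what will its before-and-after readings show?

Your scattering signal will mainly report whether the gold particles cluster, so the thing to check is whether salt could aggregate them without any quadruplex. The stock is diluted a hundredfold, leaving 1.4 mM NaCl and 0.2 mM HEPES. With the KCl, that makes about 6.4 mM monovalent salt, plus a little citrate from the particles. Citrate-gold of this size generally needs a few tens of millimolar to aggregate quickly, so you have a severalfold margin. You are also adding the gold last, which spares it any contact with concentrated salt.

Heating could speed up marginal aggregation, but a brief anneal from 80°C is unlikely to overcome the charge repulsion at this ionic strength. Any unfolded oligonucleotide that adsorbs will tend to stabilise the particles, although at 2.1 nM it will contribute little. Keep the tubes capped and take both readings at the same temperature.

Your scrambled oligonucleotide should therefore give a low reading, close to that of dispersed gold alone, both before and after annealing, with at most a small drift. The suspension should stay red, and the sequence should serve as a sound negative control.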